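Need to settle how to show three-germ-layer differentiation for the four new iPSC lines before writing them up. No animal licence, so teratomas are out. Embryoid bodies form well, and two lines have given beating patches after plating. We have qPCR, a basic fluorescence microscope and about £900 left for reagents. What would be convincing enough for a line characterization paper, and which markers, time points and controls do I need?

Use spontaneous embryoid body differentiation, with immunostaining for each germ layer backed by qPCR. That is routinely accepted without teratomas. Beating is good supporting evidence for mesoderm, but all four lines need the same marker panel, and the other two needn't beat.

Grow the bodies without bFGF for seven or eight days, then plate on gelatin in serum-containing medium for another 7 to 14. Collect RNA at days 0, 7 and the endpoint, when you also fix for staining. Aim for three independent differentiations per line.

- For ectoderm, stain for βIII-tubulin, looking for clear neurites, and measure PAX6 and SOX1 or MAP2.
- For mesoderm, stain for smooth muscle actin and measure HAND1 and TNNT2. Add a day 3 or 4 sample if you want TBXT, which peaks early.
- For endoderm, stain for AFP at the endpoint, or SOX17 earlier, and measure SOX17 and AFP. FOXA2 alone is ambiguous because floor plate cells express it.
- For loss of pluripotency, show that POU5F1 and NANOG fall by qPCR.

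Compare each line with its own undifferentiated cells in both assays. Include secondary-only staining controls, no-RT and no-template reactions, two stable reference genes and, if you can borrow one, an established pluripotent line. If you use feeders, test those alone too, since fibroblasts can express smooth muscle actin.

I'd allow roughly £550 for three small primary antibodies, £150 for a secondary and DAPI, and £200 for primers and qPCR reagents. Choosing all mouse primaries and staining separate wells lets you buy just one secondary. Try them on a beating line first, and fix spare wells for repeats.

Endoderm is the layer most likely to be weak. If so, treat a monolayer with 100 ng/ml activin A in low-serum RPMI for three to five days, adding 3 µM CHIR99021 for the first day, then stain for SOX17. A commercial trilineage kit is faster, but would take much of your antibody budget.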